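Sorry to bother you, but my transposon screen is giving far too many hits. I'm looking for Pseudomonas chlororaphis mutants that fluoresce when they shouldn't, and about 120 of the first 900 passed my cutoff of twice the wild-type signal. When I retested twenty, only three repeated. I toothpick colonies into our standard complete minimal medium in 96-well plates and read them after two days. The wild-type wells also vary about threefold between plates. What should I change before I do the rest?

Your medium is probably borderline for iron, so small differences in contamination or growth switch pyoverdine on in normal cells.

1. Test wild type and your three repeaters with 0, 20, 50 and 100 µM extra ferric chloride, freshly added from an acidic stock. Screen at the lowest dose that keeps wild type uniformly dark, using one medium batch. If wild type still glows, repeat the series with freshly dissolved ferrous sulfate, which may be more available in neutral phosphate medium and so repress at a lower dose.
2. Pick into a master plate, grow overnight and pin into assay plates to even out the inoculum.
3. Read at about 24 hours, before iron runs low, and humidify the plates to limit evaporation.
4. Divide blank-corrected fluorescence by OD600, exclude poor growers and retest wells above twice their plate's median.

Keep the three repeaters, and rescreen the first 900 if you saved them, since the noise may also have hidden real mutants.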